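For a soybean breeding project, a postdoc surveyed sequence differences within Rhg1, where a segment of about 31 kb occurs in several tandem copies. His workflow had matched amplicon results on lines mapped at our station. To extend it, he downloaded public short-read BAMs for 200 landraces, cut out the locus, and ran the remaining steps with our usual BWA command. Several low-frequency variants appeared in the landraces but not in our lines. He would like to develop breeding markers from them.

Marker design should wait, because landrace origin and mapping history currently coincide. Soybean has extensively duplicated sequence, and the public pipeline decided which reads belonged at Rhg1 and which belonged at related loci. Running our BWA command afterward only repositions the reads that survived that choice. It cannot bring back the others, and related reads forced onto a single repeat unit can produce just such low-frequency variants. The candidates may be real, but the earlier amplicon agreement does not vouch for them.

The essential repair is to redo the first alignment. He should download the raw reads or, failing that, group each complete BAM by read name and convert it to paired FASTQ. The locus slices will not do. He should then map everything to the whole soybean genome with exactly the aligner, version, options and reference used in our validation. Seeing BWA in a public header is insufficient, since the rest must match too. Existing alignments are acceptable only where headers confirm an identical pipeline, or where a subset from that source gives matching calls with and without remapping.

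Next, he should extract reads within the strict limits of the repeated segment, including those that map equally well to several copies. Wider windows invite unrelated signal. He can then realign to one unit and call variants at low fractions, down to about 1% where depth permits. If the reference contains several copies, he should align them and flag their differences as possible artifacts.

Finally, he should sequence repeat-specific amplicons from some landraces, including candidate carriers. Taking those as truth, he should count true positives, false positives and false negatives, and compute F1 = 2TP/(2TP + FP + FN) for each data source. This check matters because the approach rests on limited experience with human LPA, whose accuracy does not transfer to soybean. Even confirmed variants cannot be placed in a particular copy from these reads.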